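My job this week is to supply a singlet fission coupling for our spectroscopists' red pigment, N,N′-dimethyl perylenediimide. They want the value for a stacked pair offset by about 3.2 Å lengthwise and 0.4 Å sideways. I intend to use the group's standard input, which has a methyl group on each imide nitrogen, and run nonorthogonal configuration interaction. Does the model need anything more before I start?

A coupling like this comes from building two neighbouring molecules and calculating how strongly their excited singlet mixes with a pair of triplets. To save time, people usually swap long side chains for small caps, so the molecule computed often differs from the one in the vial.

That swap is where trouble can enter. For phenylethyl perylenediimides at just these offsets, hydrogen or methyl caps lose about 40% of the coupling while the excitation energies stay almost the same. With that compound I would keep at least ethyl, which gets within roughly a tenth, and with other long chains I would compare against the untrimmed pair.

But our pigment is the dimethyl compound. The methyl groups in my input are its entire side chains, and every atom of the real pair is already present. There is no longer version to compare with, and putting in ethyl would mean modelling a different substance.

I will run the standard methyl input at the requested offsets and send over the coupling.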